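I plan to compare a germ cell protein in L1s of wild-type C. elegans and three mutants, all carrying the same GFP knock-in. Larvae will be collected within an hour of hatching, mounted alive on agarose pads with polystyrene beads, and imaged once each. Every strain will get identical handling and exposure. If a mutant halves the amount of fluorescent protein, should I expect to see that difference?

Best answer: People will mention bleaching, but a single equal exposure gives no strain a longer history of illumination.

Identical handling of different enclosed specimens can be deceptive when a probe must get inside, since the tighter ones respond less. A chemical aimed at the inner side of a transporter, for example, seems a weak inhibitor until detergent lets enough through the membrane. In antibody staining of L1s, strains can need 7 minutes of pronase or 15–30, and sometimes resist even that, so each tube is stopped when fragments and single cells start increasing.

Your larvae, however, make their own label. No reagent has to enter, and their susceptibility to pronase is irrelevant.

Go ahead with identical mounting and settings. Keep the detector below saturation, subtract background and average the germ cell signal per animal. Half as much fluorescent protein should give roughly half the corrected intensity.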